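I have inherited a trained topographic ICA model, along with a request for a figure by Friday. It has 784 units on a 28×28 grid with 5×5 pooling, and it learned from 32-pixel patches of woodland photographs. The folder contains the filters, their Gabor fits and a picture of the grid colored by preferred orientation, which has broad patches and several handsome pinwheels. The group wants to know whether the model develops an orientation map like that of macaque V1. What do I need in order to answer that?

I should redraw the map with every unit at its fitted receptive-field center in the image patch, and test for orientation clustering there. Macaque cortex is smoothly retinotopic, so a cortical domain should also be a domain in visual space. My grid is ordered by energy correlations and is only locally retinotopic. Two distant patches on it could view the same spot with orthogonal preferences, leaving salt and pepper once superimposed. A coverage check would miss that, since scrambled maps cover very well.

Here is my order of work.

1. I will drop fits whose mean absolute error exceeds 12.5% of the filter's range, expecting to lose under 5%.
2. I will plot the remaining centers, unsmoothed, with a cyclic color scale for orientation modulo 180°. The grid goes alongside for comparison.
3. I will form K equal orientation ranges, for K = 4, 5 and 6.
4. For each class of M units, I will count centers in B equal spatial bins, with B near M.
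5. I will calculate the Kullback–Leibler divergence from a regular lattice, D = Σ p log(pB). Here p is a bin's fraction of the centers, and empty bins add zero.
6. I will find D's percentile among 10,000 sets of M uniformly random points in the same region.

An ordinary D means no detectable domains, and the lowest 5% means more even spacing than chance. Both count against a macaque-like map. A high D might only reflect crowded centers, so I will also shuffle orientations among the fixed positions. To check sensitivity, I will plant synthetic domains using my unit count, field size and realistic scatter.

I expect failure, but the evidence for that is narrow and lacks a matching test in animals, so my own run must decide. Pinwheels and domain spacing get measured only if domains survive. Otherwise I still cannot write "rodent-like," because rodent cortex lacks the domains on this grid.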